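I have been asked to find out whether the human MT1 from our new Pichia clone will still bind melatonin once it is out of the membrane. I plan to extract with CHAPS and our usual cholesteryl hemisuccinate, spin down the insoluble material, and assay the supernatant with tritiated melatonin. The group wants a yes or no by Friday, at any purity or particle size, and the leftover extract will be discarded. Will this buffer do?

A binding assay reports working sites regardless of how many receptors share a particle. MT1 extracted in CHAPS is mainly oligomeric, and those oligomers bind ligand.

That becomes a problem when someone needs active monomers. Switching to Fos-choline-14 alone gives monomers that no longer bind, and mixing in a lot of CHAPS gives oligomers or aggregates. For such a job I would extract with 0.25% Fos-choline-14 and 0.1% CHAPS, then purify in 0.1% of each, with cholesteryl hemisuccinate throughout.

Here, though, any particle size is acceptable and nothing is done with the extract afterward. A site in an oligomer answers the question just as well as a site in a monomer, so a second detergent and a sizing column would add work without improving the answer.

I will measure total binding in the cleared supernatant, subtract the binding that remains with excess unlabeled melatonin, and include unextracted membranes as a positive control. I am going ahead with CHAPS as the only detergent, with cholesteryl hemisuccinate as usual.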